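A curli blot is meant to reveal bacterial amyloid fibres by splitting them with acid into subunits that run on a gel. With intestinal samples, a single treatment can leave the fibres stranded in the well, possibly screened by tissue debris, and a positive animal looks negative.

Something similar troubles enzymologists. An oily inhibitor that approaches a transporter through its membrane can lose much of its apparent potency in short, saturated lipids, perhaps because it struggles to enter them. In both, the surroundings seem to decide how much of the dose counts.

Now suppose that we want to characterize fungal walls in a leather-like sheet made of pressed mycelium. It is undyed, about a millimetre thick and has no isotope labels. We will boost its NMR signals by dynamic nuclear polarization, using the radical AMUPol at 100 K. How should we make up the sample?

Notice that we again need an outside agent deep within a dense material, where poor entry would mean a poor response. For acid or inhibitor, read radical; for debris or lipid, read compacted wall. Without enhancement, minor polymers would vanish into the noise and we might call them absent.

We cannot dissolve or exchange this barrier without losing our subject, so we use force. Ordinary mycelium, on evidence from one species, gains nothing from prolonged mixing but about thirtyfold from grinding in the radical solution. Whether our sheet behaves likewise needs checking.

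Take 5 mg, washed and moist, add 50 µL of 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10), and grind for 10–15 minutes. Compare it with a stirred portion, judging by the microwave on/off ratio of the wall peaks at 99–105 ppm, and run the better preparation.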